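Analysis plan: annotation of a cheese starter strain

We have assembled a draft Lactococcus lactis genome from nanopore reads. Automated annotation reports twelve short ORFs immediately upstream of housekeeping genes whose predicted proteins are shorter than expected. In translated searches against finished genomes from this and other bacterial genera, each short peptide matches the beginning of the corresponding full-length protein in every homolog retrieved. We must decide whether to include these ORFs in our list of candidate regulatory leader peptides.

Exclude all twelve from the leader peptide list and handle them as probable pieces of split genes.

Rejecting a candidate because it is fused in other species is unsafe when splicing can give one gene both separate and joined transcripts. In plants, a real regulatory uORF can appear joined in about a quarter of its homologs, and the fused fraction must be judged against known regulators. These bacterial genes do not produce alternative splice forms, and their homologs are uniformly continuous. There is no minority of fusions to interpret, so the standard homology check is sufficient.

For each locus, we will align the short ORF and its downstream neighbour to the full-length protein and locate the break. We will inspect the reads at that position, paying particular attention to homopolymer runs, and resolve doubtful bases by PCR and Sanger sequencing. Where the break is an assembly error, we will correct it and merge the annotations. Where it is confirmed, we will record a disrupted gene in this strain.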